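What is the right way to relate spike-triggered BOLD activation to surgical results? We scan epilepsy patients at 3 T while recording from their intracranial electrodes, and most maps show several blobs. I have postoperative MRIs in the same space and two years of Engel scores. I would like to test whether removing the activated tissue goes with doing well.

Best answer: Most people score the top peak as removed or spared and equate spared with failure. This mixes patients who had no activation removed, who tend to do badly, with patients who had a lesser blob removed, who often do well. Contacts weaken signal out to about 1.75 cm, so that lesser blob could be the real source.

Begin with one map per discharge type, keeping positive responses at z > 3.1 and cluster P < 0.01. Take the peak heights of the best two clusters, z1 and z2. A map reaches medium confidence if 0.0813·z1 + 0.6135·(z1 − z2) > 1, and high confidence if 0.025·z1 + 0.080·(z1 − z2) > 0.302. Drop those below medium, which will be roughly half.

Now label the rest.

- Full concordance means the top voxel is in the cavity.
- Partial concordance means it is outside but within 2 cm, and its cluster reaches into the cavity.
- Partial discordance means its whole cluster was spared but another significant one was resected.
- Full discordance means nothing significant was resected.

Above all, put only the two extremes into your Fisher's exact test of Engel I–II against III–IV. Show the partial groups separately, even though they may hold some 40% of your maps. Combine them with the extremes only as a sensitivity analysis, since doing so can take failure predictions from nearly always right to right around three times in five.

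For individuals, full discordance points to poor outcome, full concordance gives roughly even chances, and either partial label is indeterminate regardless of distance.

Finally, reclassify at other thresholds, look for contacts beside resected secondary clusters, and search each patient's confident maps for a second focus. The supporting data are scant and results from other groups are mixed, so see whether your own table bears this out.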